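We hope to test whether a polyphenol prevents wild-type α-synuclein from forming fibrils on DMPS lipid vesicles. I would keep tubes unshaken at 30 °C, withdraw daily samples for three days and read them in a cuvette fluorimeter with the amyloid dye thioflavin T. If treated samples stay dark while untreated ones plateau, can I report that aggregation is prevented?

Dark samples arise when fibrils are absent, delayed or poorly reported by the dye. In unshaken DMPS plate assays, the G51D variant stays flat for about a week, then reaches roughly 50 or more times the wild-type signal by 400 hours. Such surges aren't established for apparent inhibitors, but one would turn your prevention into a delay.

Before claiming prevention, follow treated and untreated protein for 400 hours, in triplicate with and without lipid, and look for fibrils by electron microscopy. Include G51D as a positive control, and troubleshoot and repeat if nothing rises late.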